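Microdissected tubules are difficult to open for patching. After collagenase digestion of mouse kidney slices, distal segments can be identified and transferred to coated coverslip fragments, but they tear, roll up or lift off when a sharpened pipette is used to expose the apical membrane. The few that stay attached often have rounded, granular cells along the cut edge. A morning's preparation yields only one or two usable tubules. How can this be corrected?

My best bet is overdigestion, which would explain both the fragile walls and the rounded, granular cells. Poor adhesion then makes opening harder. I would work through these in order:

1. Reduce the digestion. Halve the collagenase concentration or shorten the time by a third, agitate gently, and wash in ice-cold solution. Tubules should still need teasing apart with forceps. Retitrate each enzyme lot.

2. Improve attachment. Use clean glass freshly coated with Cell-Tak or 0.01% poly-L-lysine. Rinse away albumin, which competes for the coating, allow five to ten minutes for settling, and press both ends down.

3. Reduce drag. Hold the tubule with a second pipette and open only the upper wall, using short, shallow strokes and a fresh tip. A small window is enough, and you can patch a few cells away from its edge.

4. Keep the tissue fresh. Store slices in ice-cold L-15 and digest small batches as needed.

To tell these apart, digest slices from one kidney for half, three quarters and all of your usual time, then inspect them before cutting. Cells that are already granular suggest digestion or storage damage, healthy tubules that lift under gentle flow implicate the coating, and damage appearing only after cutting points to technique.

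If yields remain poor, hand-dissect cortical collecting ducts from young mice without enzyme. You will get fewer, but they are usually sturdier.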